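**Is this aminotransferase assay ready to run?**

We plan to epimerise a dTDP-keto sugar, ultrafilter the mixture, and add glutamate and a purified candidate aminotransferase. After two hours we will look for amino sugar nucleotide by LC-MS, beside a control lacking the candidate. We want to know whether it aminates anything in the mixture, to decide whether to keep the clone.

**Best answer**

A step meant to remove an activity may only reduce it, and remnants can have large effects. Mouse cells whose damage regulator p53 is inhibited still induce its targets under severe damage, probably because some escapes restraint.

Similarly, enough epimerase may survive ultrafiltration to convert the other isomers into the one being consumed. That misleads anyone who counts shrinking peaks as separate substrates.

But you are asking only whether anything is aminated. Epimerase merely shuffles isomers and cannot add an amino group, and your control contains the same filtrate. Carryover could increase the yield, but couldn't turn a no into a yes.

So run it as written. If amino sugar appears only with the candidate, keep the clone and report that at least one component is accepted.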